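How much of a signal belongs to the part you meant to test? In a rodent malaria parasite, candidate gene-activating domains are attached to the DNA-binding protein TetR. For unknown reasons, TetR can turn on a reporter unaided. A drug that releases the whole fusion from DNA removes both contributions, so only a TetR-only line reveals the domain's share.

Any active ingredient may come attached to something with effects of its own.

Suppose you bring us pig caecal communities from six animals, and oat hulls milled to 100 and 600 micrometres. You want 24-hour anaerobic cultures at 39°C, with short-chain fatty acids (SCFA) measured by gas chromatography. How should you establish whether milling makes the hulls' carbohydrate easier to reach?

The carbohydrate corresponds to the domain, and the particle carrying it to TetR. A hull-free blank loses both, so you could overrate nutrient access.

In gut cultures, non-nutritive beads can modestly increase SCFA, especially fine ones, even after 24 hours in 5% glucose. They perhaps offer attachment sites. Reports are mixed, so treat this as a suspicion to test in your pigs' communities.

We recommend washed glass beads in both sizes, at several masses from 0 to 500 mg per 2 mL. Give every bead tube and its control the same glucose, because starvation would hide the effect. Glass only approximates a hull, so compare the fine-minus-coarse gaps at similar surface area, within animals, before crediting access.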